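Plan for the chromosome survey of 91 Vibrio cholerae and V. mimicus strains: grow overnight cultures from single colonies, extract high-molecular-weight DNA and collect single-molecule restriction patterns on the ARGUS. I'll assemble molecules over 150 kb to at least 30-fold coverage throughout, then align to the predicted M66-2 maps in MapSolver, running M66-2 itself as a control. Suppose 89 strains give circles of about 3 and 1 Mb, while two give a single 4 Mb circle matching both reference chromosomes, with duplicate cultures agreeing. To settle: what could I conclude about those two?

Those two strains can be reported as having their two chromosomes fused into a single circular chromosome of about 4 Mb, on strong physical mapping evidence. The size equals the sum of the usual pair, and the restriction pattern accounts for both references.

A false join is conceivable if overlapping molecules or poorly cut fragments produce a chimera. However, merging two circles into one requires two junctions, and coverage is at least 30-fold throughout, including at both. Chance chimeras are sporadic and would not repeatedly give the same ordered flanking patterns in molecules over 150 kb. If the chromosomes were separate, abundant molecules spanning the unjoined sites would instead close the 3 and 1 Mb circles. The same error would also have to recur in duplicate cultures while sparing the other 89 strains processed the same way, which is not credible.

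The alignments will give the approximate fusion sites and the orientation of chromosome 2 within chromosome 1. Sequencing across those sites would define the exact breakpoints and suggest how each fusion arose.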